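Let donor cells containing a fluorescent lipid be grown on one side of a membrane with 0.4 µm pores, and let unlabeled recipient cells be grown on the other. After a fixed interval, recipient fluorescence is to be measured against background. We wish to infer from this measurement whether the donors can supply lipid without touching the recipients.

A signal requires release, passage through the membrane, and sufficient uptake. A blank cannot identify which step failed. Applying unfiltered donor-conditioned medium removes the passage step while still excluding contact. The distinction matters in practice, since neutrophil medium can label dormant colorectal cancer cells when inserts do not, although this is known only qualitatively, for that pair, without an established mechanism. Medium can also carry stray dye and debris, which calls for final-wash and probe-only controls, a donor viability check, and an independent tracer. Therefore, run this controlled medium test before inferring that transfer is absent or requires contact.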